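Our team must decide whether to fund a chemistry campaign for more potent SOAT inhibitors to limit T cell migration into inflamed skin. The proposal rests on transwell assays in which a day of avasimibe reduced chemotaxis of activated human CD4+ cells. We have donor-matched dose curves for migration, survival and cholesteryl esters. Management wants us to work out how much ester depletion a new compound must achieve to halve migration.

Reading a target from those curves assumes that ester loss causes the migration defect. Consider how the curves arise. Avasimibe inhibits SOAT, but in activated CD4+ cells it also suppresses glucosylceramide synthase (GCS). If both effects grow with dose, migration will track esters even when GCS is wholly responsible. A better SOAT inhibitor could then do nothing. Evidence for this second action is slim and does not cover migration, so derive a test.

Slowing SOAT depletes esters, so measure those alongside free cholesterol. Slowing GCS depletes its product and may leave substrate behind, so measure plasma membrane hexosylceramide, H, and ceramide, C.

A preparation recovering a fraction f of the membrane yields fH and fC. Their quotient is independent of f. Dividing by the same donor's control also removes baseline differences:

Q = (H/C) after drug ÷ (H/C) after vehicle.

A Q repeatedly below one points to less GCS activity, whether or not C increases.

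Pool sizes are indirect, so verify the rate. Combine 40 µg of lysate protein, 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2. After 30 minutes at 37 °C, extract, resolve by thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP. That inhibitor is a useful yardstick, but its off-target effects make matching migration results inconclusive.

The funding decision depends most on perturbing each enzyme separately. Run transwells with vehicle, avasimibe, eliglustat and pactimibe, choosing non-toxic SOAT inhibitor doses that lower esters equally.

If pactimibe slows migration with sphingolipids unchanged and eliglustat does not, derive your target from a pactimibe dose curve. If only eliglustat reproduces the defect, GCS is the better lead. If both do, avasimibe's curve may overstate what SOAT inhibition can deliver. Confirm by knockout where possible before committing funds.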